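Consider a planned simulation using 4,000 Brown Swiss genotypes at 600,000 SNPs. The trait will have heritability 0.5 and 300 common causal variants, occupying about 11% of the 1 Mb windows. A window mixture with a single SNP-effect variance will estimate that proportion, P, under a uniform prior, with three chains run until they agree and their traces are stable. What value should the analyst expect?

Stopping too early is the customary worry, but these chains will run until they are stable and in agreement. The weightier matter is that groups of predictors are being judged on a sample much smaller than the number of predictors. A group without any true effect then offers many ways to improve the fit by accident, which is probably why such groups can be counted as real.

Here there are 150 SNPs for every record, and over 200 in a typical window. The analyst should expect P near one, with the chains agreeing on the wrong answer. A trait confined to about a ninth of the windows would appear to involve nearly all of them. Allowing each window its own variance produces a different failure. Exclusion and a negligible variance become interchangeable, and P lingers where it began.

To obtain a value near 0.11, estimate P on about 50,000 evenly spaced SNPs, retaining the common variance and the same windows. This density is known from simulation to suit such records, and is not a universal threshold. Within an included window of m SNPs, give each an inclusion probability of min(1, 10/m). Start chains at 0.04 and 0.4, and check that they meet well below one. Then fix P at their posterior mean and fit all 600,000 SNPs with min(1, 2/m), recalculating the variance prior. Repeat that run at the pilot's credible limits.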